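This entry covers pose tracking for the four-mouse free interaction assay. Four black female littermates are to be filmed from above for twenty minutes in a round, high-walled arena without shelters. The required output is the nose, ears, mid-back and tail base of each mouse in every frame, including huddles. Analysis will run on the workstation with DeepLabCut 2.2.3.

Draw corrected identities onto the video and train a single-animal project on it when huddles leave gaps. Multi-animal DeepLabCut drops keypoints in crowds, and this recovers more correct ones.

1. Score multi-animal tracking on hand-labeled, held-out huddles as correct points divided by all true points, so that omissions count. Keep it if adequate, and continue if missing points dominate.
2. Use six points per mouse for this first pass, because only two risks failed stitching. Correct swaps, or the markers will inherit them.
3. Draw two points per mouse in its own color to make identity visible.
4. Create a single-animal EfficientNet_b0 project with parts such as `yellow_tailbase`, giving each mouse its own outputs.
5. Label by marker, estimating covered parts. Train and predict on marked videos so the cues match. Add about 200 frames per round until held-out accuracy levels off.
6. Rescore, counting misplacements and wrong identities separately, since the former can rise and the latter may persist.
7. Switch if more held-out points are correct and misplacements are tolerable.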